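When fluorescent regulatory light chain (RLC) or troponin C (TnC) is partly exchanged into skinned skeletal muscle in rigor, sarcomeres come out unevenly bright. RLC is brightest in the P-zone, near the thick filament's center, and TnC is brighter in the I-band than in the A-band. The difference is large enough to show in intensity profiles, so assuming uniform labeling can make you mistake it for structure. Results differ between labs, so check the pattern in your preparation. Your best bet is to read structure from intensity-normalized orientation, which stays flat for relaxed TnC despite uneven brightness.

The brighter regions lie wholly or partly outside filament overlap, but this isn't a like-for-like comparison, because zones also differ in myosin attachment, accessory proteins and dimming by optical blur. Incoming protein may reach uncrowded sites more easily, or rigor attachment may itself change how readily subunits exchange.

Record sarcomere length during exchange and measure your point spread function (PSF). At a PSF width near 500 nm, the two P-zones merge across the bare zone, and even uniformly labeled filaments look dim at their tips.

Anyone comparing zones should check total intensity against a uniformly labeled model blurred by their PSF. Use uniform label density if they match; otherwise, fit a density for each zone and confirm that zonal orientation holds under both models.

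For orientation, use the four combinations of parallel and perpendicular excitation and emission to obtain the order parameter P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament axis. P2 is independent of overall brightness, and its profile is largely insensitive to this uneven labeling for both RLC and TnC. However, it reports only labeled molecules, and blur mixes neighboring zones. A workable model for fitting zonal values is observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ρ is label density and ⊗ denotes convolution. Include nonspecific binding, with 10% as an adjustable starting assumption. Expect sarcomere-averaged P2 to resemble whole-fiber values, although that agreement does not validate individual zones.

This brightness pattern holds for glycerinated rabbit psoas exchanged in ATP-free EDTA extracting solution at a sarcomere length of about 2.6 µm to roughly 30% replacement. For either subunit, this takes about 20 µM labeled protein for 1 hour at room temperature. Check before relying on the pattern with other muscles, species, subunits, lengths or protocols, including relaxed exchange, near-complete replacement and genetically encoded labels.

By default, measure the direction and size of any labeling bias, and read structure from P2 fitted with your measured blur.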